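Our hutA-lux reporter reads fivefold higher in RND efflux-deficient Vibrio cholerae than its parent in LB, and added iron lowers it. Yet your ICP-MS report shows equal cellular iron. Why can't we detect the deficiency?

There may be no deficiency. Besides being Fur repressed, hutA is induced by the Cpx envelope stress response, which RND loss activates even in LB, apparently through retained vibriobactin. Adding iron or deleting vibF also quiets Cpx, so neither proves starvation.

Start with qPCR for hutA, irgA, tonB1, vibF and cpxP at matched OD, with and without 50 µM FeSO4. Use 130 µM dipyridyl for an hour as a positive control, and delete cpxR in both backgrounds. If the other Fur targets are flat and the hutA gap disappears without CpxR, you have no evidence of iron limitation in LB.

Otherwise, consider these:

- If several Fur targets stay high without CpxR, retained vibriobactin or other metabolites may be sequestering iron or causing oxidative stress. ICP-MS measures the total, whereas Fur senses only the labile pool. Delete vibF in both backgrounds, then restore pumps individually, starting with VexGH and VexAB. Whole-cell EPR after desferrioxamine treatment measures that pool, although it may also count siderophore-bound iron.
- If hutA mRNA is flat, altered metabolism may be inflating luminescence. Check with a constitutive lux control.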